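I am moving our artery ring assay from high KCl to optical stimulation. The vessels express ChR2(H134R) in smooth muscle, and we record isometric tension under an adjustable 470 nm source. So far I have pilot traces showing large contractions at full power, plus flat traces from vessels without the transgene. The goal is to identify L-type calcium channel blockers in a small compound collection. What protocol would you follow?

The decision that matters most is intensity, and you should choose it by how completely a known blocker works. Dim light depolarizes the muscle and opens native channels. Bright light gives almost full force even with L-type channels blocked, so screening at full power would miss real hits. The apparent cause is calcium entering through ChR2, although that is inferred from pharmacology. Vessels without the transgene cannot expose this.

1. Measure irradiance where the tissue sits. Make sure output is steady down to 0.01 mW/mm², using neutral density filters if needed.
2. Record tension from about 0.01 to 7 mW/mm², with closely spaced points below 0.2. Hold each exposure for about seven minutes, because force settles slowly.
3. Repeat in 1 µM nifedipine, having confirmed that it nearly abolishes the KCl response.
4. Fit both curves to T = Tmax/[1 + (EL50/I)^s], where I is intensity, EL50 gives half-maximal tension, and s is slope.
5. Calculate 1 − T(blocked)/T(control) at each intensity. Your ceiling is the highest intensity with essentially complete block, such as 95%.
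6. Choose a setting below that ceiling and check that force holds for the length of an assay. Be prepared to give up around two thirds of maximal force. ChR2 also conducts protons, and prolonged light can alkalinize cells, so go above 0.1 mW/mm² only if you have verified stable intracellular pH.
7. Screen fresh rings with a nifedipine control in every run. Lower the intensity if substantial contraction survives it, and check that your compounds withstand the illumination.
8. Confirm hits independently, ideally by recording calcium currents. Drugs aimed at TMEM16A, TRPM channels, or IP3 receptors can also weaken these contractions.

Repeat the paired curves whenever you change vessel type, animal line, or rig, since expression and light delivery move the ceiling.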